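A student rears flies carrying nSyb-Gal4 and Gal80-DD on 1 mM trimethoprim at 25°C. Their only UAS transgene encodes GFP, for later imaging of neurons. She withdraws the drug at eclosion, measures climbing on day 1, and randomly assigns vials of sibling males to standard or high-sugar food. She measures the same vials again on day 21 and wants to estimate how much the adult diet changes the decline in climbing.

The usual approach attributes a difference between groups to the adult treatment, which fails if that treatment really began earlier. This happens with neuronal RNAi because trimethoprim-stabilized Gal80-DD incompletely blocks nSyb-Gal4 at 25°C. Such experiments need rearing on the drug at 18°C and checks for early damage.

Here, however, Gal4 drives only GFP. Early expression cannot deliver extra sugar, and both groups share one developmental history.

Write a vial's first score as B, which includes all effects of rearing. Let A be the ordinary loss with age and S the additional loss caused by sugar. Apart from noise, the final score is B − A on standard food and B − A − S on high sugar. Subtracting final from initial scores leaves A and A + S. Randomization makes the expected A equal between groups, so:

S = mean decline on high sugar − mean decline on standard food.

She should calculate this difference and its two-sample confidence interval, using vials as replicates. Her rearing at 25°C can stay as it is.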